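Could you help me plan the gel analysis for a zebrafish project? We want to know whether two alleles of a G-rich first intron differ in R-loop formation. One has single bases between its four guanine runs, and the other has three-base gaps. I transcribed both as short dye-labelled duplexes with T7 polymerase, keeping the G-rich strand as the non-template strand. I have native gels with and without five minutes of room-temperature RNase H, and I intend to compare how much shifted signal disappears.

Compare the undigested lanes instead, expressing both R-loop bands together as a percentage of total lane DNA. Your single-base allele may form a particularly stable G-quadruplex, letting its R-loops survive digestion and escape your count.

Confirm that both bands vanish when ITP plus GMP replaces GTP, that only the slower vanishes with 7-deaza-GTP plus GMP, and that both run well above untranscribed, prefolded quadruplex DNA.

The evidence comes mostly from thymine loops and varies between labs, so check both alleles with digestion time courses at 25 °C and 37 °C.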